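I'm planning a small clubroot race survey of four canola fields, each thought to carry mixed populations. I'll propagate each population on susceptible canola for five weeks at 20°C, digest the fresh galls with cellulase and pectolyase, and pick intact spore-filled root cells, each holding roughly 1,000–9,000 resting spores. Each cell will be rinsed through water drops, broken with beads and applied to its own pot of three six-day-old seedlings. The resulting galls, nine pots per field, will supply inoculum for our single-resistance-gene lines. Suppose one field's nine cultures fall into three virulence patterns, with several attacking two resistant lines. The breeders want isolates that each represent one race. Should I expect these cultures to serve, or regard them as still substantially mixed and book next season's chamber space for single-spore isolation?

Let's start with what a gall on a resistant line tells us. It shows that some spores in the inoculum can overcome that gene. A culture attacking two lines could be one race with both virulences, or two races with one each, and our first scores would not separate them.

Is there good reason to expect the mixture? Thousands of spores sound like a population, but they arise by multiplication inside the cell, so their number does not tell us how many founders there were. Picking one cell should be a severe bottleneck, even from a mixed gall. Loose spores on its surface could undo that, but we rinse each intact cell and give it its own pot. Three seedlings in that pot add no new pathogen genotypes. And if every cell carried a broad sample of the field, we would expect much the same combined pattern from all nine. Three patterns suggest that we are separating types, although they do not prove purity.

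What we cannot exclude is that more than one lineage entered a cell, or that virulence segregated when its spores formed. That is a real risk, but attacking two lines is not evidence that it happened, since a single race can readily carry both virulences. We can distinguish the possibilities with plants we already use. If two separate races are present, growth on one resistant line should deplete the race that attacks the other. If one race carries both virulences, both should persist.

I would expect most of these cultures to serve as working race isolates, with moderate confidence, and would not book wholesale single-spore isolation. Before release, we should take spores from each attacked resistant line and retest them on both at equal doses, keeping the cultures whose pattern holds. We should label those as single-cell isolates, since a stable race pattern does not establish clonality.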